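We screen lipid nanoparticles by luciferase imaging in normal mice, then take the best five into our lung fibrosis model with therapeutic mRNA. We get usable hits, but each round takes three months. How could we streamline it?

I'd move the screen into fibrotic mice and pool it, so that only one or two particles need a full efficacy study. Healthy-lung luciferase can reward delivery to cells you don't need, and fibrosis changes access.

1. Drop poor formulations at the bench, using cutoffs such as PDI below 0.2 and encapsulation above 80%.

2. Barcode 20 to 50 survivors, including your best existing particle, and give the pool to four or five fibrotic mice by your therapeutic route, at about 0.5 to 1 mg/kg total if IV. Sort your target cells and sequence, normalizing to the input pool.

3. Test the top three to five individually, since barcodes measure uptake rather than translation. Use the therapeutic mRNA, measuring protein at 6 to 24 hours and a target engagement marker at 48 to 72.

4. Take the best two into efficacy, screening the next batch while that runs.

Induce fibrosis on a rolling schedule so mice are ready when the particles are, around days 10 to 14 for bleomycin. That overlap may save the most calendar time.

If you screen fewer than about 15 formulations per round, skip barcoding and just add step 3. And first plot your past luciferase results against efficacy: if they track well, keep your current screen and advance fewer hits.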